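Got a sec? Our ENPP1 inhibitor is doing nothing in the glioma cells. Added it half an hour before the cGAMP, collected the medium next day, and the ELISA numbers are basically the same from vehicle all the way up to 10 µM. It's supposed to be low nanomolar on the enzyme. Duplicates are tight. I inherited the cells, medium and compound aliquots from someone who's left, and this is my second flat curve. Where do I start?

Start by checking whether cGAMP disappears at all in your vehicle wells, since the inhibitor can only rescue what is being lost. Compare them with the starting medium, diluting samples into the middle of the ELISA range, because an off-scale assay also gives tight, flat numbers.

Check which serum you inherited, too. Ordinary FBS degrades cGAMP, but charcoal-stripped FBS can lack that activity, leaving nothing to inhibit unless the cells supply ENPP1. Lots may differ, and the cell-free wells below will test yours.

- If little disappears, my first bet is that both cells and medium have little ENPP1 activity, or there is too much cGAMP to see a loss. Try 100 nM to 1 µM, check expression, and include an ENPP1-high line such as MDA-MB-231. Also confirm that you have natural 2'3'-cGAMP rather than a resistant analog.
- If it disappears at every dose, suspect the inherited aliquots. Make fresh stock and compare a second inhibitor, such as STF-1623. Sample earlier too, since residual activity can exhaust the substrate overnight.
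- If fresh inhibitor works only without serum, protein binding or instability is likely. Use a short serum-free assay, which also removes ordinary serum's own ENPP1 activity.

One plate should separate these. Run cells and cell-free medium, with and without serum, using vehicle, old inhibitor and fresh inhibitor at 10 µM. Sample at 0, 2, 6 and 24 hours, heating immediately at 95°C for five minutes to stop degradation.

If cell-dependent loss survives both inhibitors, test for mycoplasma and thaw an authenticated vial before pursuing uptake or another hydrolase, such as ENPP3.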